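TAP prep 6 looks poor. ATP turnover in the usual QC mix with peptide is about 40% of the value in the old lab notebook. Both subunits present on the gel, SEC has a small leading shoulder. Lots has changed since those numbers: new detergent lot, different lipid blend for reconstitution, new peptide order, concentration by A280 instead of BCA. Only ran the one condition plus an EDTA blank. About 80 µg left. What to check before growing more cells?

Check the protein concentration first, because the prep may be fine. A280 and BCA can disagree substantially, and scattering, imidazole or residual nucleotide can inflate A280 and lower the apparent specific activity. My next suspects are the lipid blend, the peptide and then the detergent. A small SEC shoulder alone won't explain a 60% drop.

These checks should take about half your material:

1. Put the numbers on the same basis (5 µg). Run BCA as in the notebook, with matched buffer and lipid blanks, and cross-check on a gel against BSA. Confirm that the extinction coefficient covers both subunits and any tags, and that reconstitution losses were treated alike. If this closes the gap, stop.
2. Run a fuller assay (10 to 15 µg). Compare no peptide, the usual concentration and ten times that, with EDTA blanks and two time points. Include old peptide or another known binder, and an earlier prep if available. Rescue by more or different peptide means you should remake the stock, checking identity and net peptide content. Strong stimulation with low absolute rates suggests less active or accessible TAP. Weak stimulation with good peptide points to lipids or damaged protein.
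3. Compare lipids (20 µg). If you still have protein in detergent, reconstitute it into the old and new blends side by side, and normalise to TAP recovered. TAP is lipid-sensitive, and the blend can also alter incorporation and orientation. If the old one wins, switch back.
4. Test the detergent last (a few µg). If both blends are poor, check fluorescent peptide binding, if available, and rerun the main SEC peak analytically. Poor binding or a returning shoulder suggests instability, so compare detergent lots on a small pellet before scaling up.

Also check whether the notebook value was typical or someone's best day, and at what temperature it was measured. If nothing explains the gap, do one small prep under the old conditions, keeping your remaining prep 6 as a comparator.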